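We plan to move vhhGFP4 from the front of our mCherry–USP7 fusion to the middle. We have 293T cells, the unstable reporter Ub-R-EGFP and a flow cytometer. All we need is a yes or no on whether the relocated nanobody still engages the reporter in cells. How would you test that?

The natural readout is brightening, which raises a familiar question: could a bound protein cause it just by being attached? It could. USP7 held by this tight nanobody stabilizes the reporter almost fully even when dead, possibly by shielding it. That hides inhibition, and is why inhibitor assays use the weaker R35Q variant.

To mislead, though, that signal has to be credited to catalysis, and you are asking only about engagement. Free USP7 gives little rescue, so strong brightening requires binding, whichever way the reporter is then saved.

Keep the standard nanobody. Transfect the new fusion, the original and untethered mCherry–USP7, each with reporter, and compare EGFP at similar mCherry. A clear rise over untethered enzyme means yes.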